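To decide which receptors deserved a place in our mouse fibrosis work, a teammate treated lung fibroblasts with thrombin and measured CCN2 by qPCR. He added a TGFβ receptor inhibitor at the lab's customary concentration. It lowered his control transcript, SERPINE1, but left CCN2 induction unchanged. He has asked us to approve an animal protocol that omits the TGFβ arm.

Postpone that decision until he shows that the inhibitor blocks CCN2 induction by TGFβ itself. If CCN2 saturates at a lower ligand dose than SERPINE1, leftover signaling could keep it maximal, and we would discard a relevant target.

He should titrate TGFβ down to baseline for both genes, select a challenge that fully induces CCN2 and covers plausible endogenous exposure, and find a nontoxic inhibitor dose that nearly abolishes that induction. He can then retest thrombin with this control alongside. Unchanged CCN2 argues for omitting the arm only if the control succeeds.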